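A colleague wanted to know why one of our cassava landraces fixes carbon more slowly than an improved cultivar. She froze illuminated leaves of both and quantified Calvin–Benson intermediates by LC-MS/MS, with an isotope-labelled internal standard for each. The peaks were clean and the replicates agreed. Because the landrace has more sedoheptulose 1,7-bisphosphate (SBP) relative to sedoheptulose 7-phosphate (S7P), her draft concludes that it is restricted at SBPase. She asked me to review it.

The conclusion needs evidence that this SBP takes part in photosynthesis. In cassava, about half of the signal can stay unlabelled in ¹³CO₂. It may be an inactive pool or an indistinguishable compound, and her standards would reveal neither. Nobody knows whether that share is constant across cultivars, so it could account for her whole difference.

She should feed both genotypes ambient-level ¹³CO₂ in humidified air at growth light and temperature, freeze-clamping unshaded leaves from ten seconds to sixty minutes, with unlabelled controls. After correcting all isotopologues for natural abundance, she should compare SBP's plateau with those of its neighbours.

If they match, her totals stand. If SBP stays low, she should estimate each active fraction as f ≈ 1 − m₀, where m₀ is the fully unlabelled fraction at the plateau, and report (SBP × f_SBP)/(S7P × f_S7P) beside the original ratio. This assumes that the active pool turns over completely and the rest stays unlabelled.

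Until then, she should keep only conclusions that survive dropping SBP. Even a corrected ratio cannot prove that SBPase controls assimilation.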